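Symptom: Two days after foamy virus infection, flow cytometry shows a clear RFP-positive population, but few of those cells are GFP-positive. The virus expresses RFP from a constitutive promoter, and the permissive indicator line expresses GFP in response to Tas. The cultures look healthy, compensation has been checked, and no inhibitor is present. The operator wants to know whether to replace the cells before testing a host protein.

Keep the cells for now, and plan around roughly one green cell per ten red ones. Tas must start from a weak internal promoter, whereas constitutive RFP also marks silent or defective genomes. Expecting half to turn green makes a working assay look broken.

1. Test the indicator with an unrelated vector that constitutively expresses linked RFP and Tas. Most red cells should turn green, although this may supply more Tas than infection does.
2. Measure the red fraction f and its green share p at low multiplicity. The one-in-ten guide is not established across constructs, lines or harvest times.
3. Acquire k/(f × p) cells for k double positives, sizing each condition separately. With f = 0.04 and p = 0.1, obtaining 400 takes 100,000 cells.
4. Report both RFP titer and p, because inhibition of the internal promoter can appear mainly in p.

Switching to a virus with Tas-linked RFP raises the overlap only by hiding inactive infections, and inhibition then appears in the titer. Do not label red-only cells latent unless you can reactivate them.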